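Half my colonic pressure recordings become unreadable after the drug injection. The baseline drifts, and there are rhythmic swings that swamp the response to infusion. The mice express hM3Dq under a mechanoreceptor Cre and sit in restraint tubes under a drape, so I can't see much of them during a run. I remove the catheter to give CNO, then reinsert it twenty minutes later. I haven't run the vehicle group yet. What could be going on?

My first concern is that the swings are labored breathing. Mechanoreceptor Cre lines can put hM3Dq in airway afferents and proprioceptors, so CNO can cause respiratory distress or muscle spasms that transmit to the colon. Check your driver and whether the affected half are female. With a Piezo2-Cre cross, stop dosing females, since doses that males tolerate can kill them. Before another full run, talk to your vet and watch one mouse undraped, with video synchronized to pressure. If it gasps, turns blue or goes limp, take it out and get help immediately.

- Swings that match flank or body movements point to breathing or straining. If they only follow CNO, you'll need a lower dose or more restricted expression. In Piezo2 females, neither lower nor intrathecal dosing is known to be safe and effective, so inject retrograde Cre-dependent hM3Dq AAV into the colon wall of Cre-only mice. Include males as positive controls, since females may not sensitize.
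- Reinsertion could cause both drift and contractions by shifting the tip, admitting air or irritating the colon. Leave the catheter taped in, dose through a preplaced subcutaneous line, and wait for a stable baseline.
- Slow waves lasting tens of seconds in a calm mouse suggest real colonic contractions, which may be a result worth quantifying.
- Drift that persists with the catheter in a water column means a leak, bubble or transducer fault, so flush, reseal and rezero.

Run the vehicle group next with identical handling, plus Cre-negative littermates given CNO. Swings with vehicle implicate the procedure, while swings only in DREADD mice given CNO implicate activation. Check your existing traces too: breathing runs at a few cycles per second, far faster than colonic contractions.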